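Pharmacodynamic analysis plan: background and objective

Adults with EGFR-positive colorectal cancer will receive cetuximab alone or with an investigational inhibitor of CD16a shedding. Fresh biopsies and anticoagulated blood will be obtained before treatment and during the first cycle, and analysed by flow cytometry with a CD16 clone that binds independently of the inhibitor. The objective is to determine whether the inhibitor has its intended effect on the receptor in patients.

The primary endpoint will be the change from baseline in the percentage of blood NK cells positive for CD16a, with NK cells gated independently of CD16. We will first establish whether cetuximab alone causes a decline, then test whether the inhibitor reduces it. Biopsy results will be exploratory, because intratumoural NK cells and macrophages can display less CD16a despite effective treatment, probably through altered synthesis or internalisation. This rationale rests on limited mouse evidence. If cetuximab causes no decline in patients' blood, the endpoint will be reported as uninformative.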